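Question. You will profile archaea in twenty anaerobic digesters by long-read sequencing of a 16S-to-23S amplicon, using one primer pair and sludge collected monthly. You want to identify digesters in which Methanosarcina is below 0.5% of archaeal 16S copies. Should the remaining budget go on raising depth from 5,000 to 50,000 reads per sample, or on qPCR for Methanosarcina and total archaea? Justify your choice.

Model answer. Low abundance is to be inferred after a single copying step applied to varied sequences. Such a step can recover some members very poorly, and a larger sample of its products carries the same distortion. Gene copy counting by PCR illustrates this: a variant beneath a primer silences one copy, and every repeat gives the same undercount.

Methanosarcina could be the silent member here. With N reads and none from the genus, the 95% ceiling is about 3/(N × r), where r is its relative recovery. If r is near zero, even 50,000 reads could misclassify a digester where it thrives.

In bacteria, long-read 16S-ITS-23S profiling can miss a genus constituting 10% or more of the community, despite detecting it in other samples. Neither depth nor those detections bound a negative. The reason is unknown and laboratories disagree, so the archaeal risk is a suspicion to be tested. Choose qPCR on the same DNA, with different primer sites, known positives and extraction blanks. Validate its detection limit below 0.5%, classify the digesters from those measurements, and treat any long-read zero with a clear qPCR signal as false.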